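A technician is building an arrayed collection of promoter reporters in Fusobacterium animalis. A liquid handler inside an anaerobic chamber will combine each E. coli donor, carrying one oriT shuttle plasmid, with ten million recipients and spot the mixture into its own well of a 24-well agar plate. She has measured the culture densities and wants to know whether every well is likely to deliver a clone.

Untreated F. animalis yields only one transconjugant per 10 to 100 million recipients.

**1. Will every well succeed?**
No. Each averages 0.1 to 1 transconjugant, so many will fail. Concentrate about a billion recipients into each.

**2. How should she prepare them?**
She should hold them in 12% ethanol for 15 minutes and wash before dispensing. Efficiency may roughly quadruple, whereas a 42°C heating block may add nothing.

**3. Is that gain assured?**
No, support comes from a single strain. She should check viability and colony totals with and without ethanol.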